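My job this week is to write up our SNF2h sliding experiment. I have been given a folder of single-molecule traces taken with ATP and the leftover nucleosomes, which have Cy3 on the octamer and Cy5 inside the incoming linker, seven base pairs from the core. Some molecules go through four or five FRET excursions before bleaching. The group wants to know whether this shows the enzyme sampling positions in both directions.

I should run the leftovers on a native sliding gel against unlabelled and exit-labelled nucleosomes before writing anything. With linkers and conditions matched, I can compare where the products run and how much shifts, taking product over total nucleosome intensity. Cy5 may get in the way as it reaches the core, and repeated failures would look much like sampling. The case for that is slim and not consistent across labs, hence my own gel.

I also have to book the microscope for substrate by itself, enzyme without nucleotide, and enzyme with a non-hydrolysable analogue. Mere binding can lift FRET about halfway and reset it just as readily, so excursions prove little. Using one Cy3 labelling class, with blinking and bleaching excluded, I will ask what ATP adds to their height and frequency.

Poor sliding would limit my wording to inward DNA movement with possibly label-induced slips. Normal sliding plus ATP-dependent resets would keep reversal on the table. If the draft is due before the controls, both caveats go in.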